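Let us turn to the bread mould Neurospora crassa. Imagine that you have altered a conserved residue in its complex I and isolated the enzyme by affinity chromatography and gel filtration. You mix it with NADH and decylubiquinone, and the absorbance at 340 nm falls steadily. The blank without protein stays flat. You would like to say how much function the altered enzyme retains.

First ask whose activity that is. Fungi like this also make alternative NADH dehydrogenases, called NDH2, which catalyse the same reaction and ignore piericidin. In Yarrowia, NDH2 can follow complex I through both columns unpredictably, making dead mutants look active and resistant. Your blank cannot reveal it.

So measure with deamino-NADH, which NDH2 essentially cannot use, with and without piericidin. Run NADH alongside to check for carryover in your mould. If the deamino-NADH rate is unaffected by piericidin and matches inhibited wild type, call it background, and never scale it up by enzyme content.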